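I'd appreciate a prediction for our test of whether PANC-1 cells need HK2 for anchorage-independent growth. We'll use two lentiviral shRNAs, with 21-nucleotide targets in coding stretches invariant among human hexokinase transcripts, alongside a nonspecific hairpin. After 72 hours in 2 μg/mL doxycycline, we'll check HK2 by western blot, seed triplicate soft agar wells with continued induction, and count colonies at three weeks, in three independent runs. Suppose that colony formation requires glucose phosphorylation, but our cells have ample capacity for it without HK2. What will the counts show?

Both shRNAs will probably give substantially fewer colonies than the nonspecific hairpin, even though the cells do not need HK2 itself.

The reason is your choice of targets. A 21-nucleotide sequence that is invariant among hexokinase transcripts is a perfect match in HK1 as well as HK2. Each hairpin will therefore also deplete the enzymes that supply the spare capacity, chiefly HK1. With induction maintained for three weeks, effective hairpins should cut total glucose phosphorylation enough to impair colony formation, with the size of the drop depending on knockdown depth.

This would look convincingly like HK2 dependence. The blot would show HK2 loss, the two hairpins would agree, and the result would repeat across runs, all because both reagents share the same lack of specificity.

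Redesign the hairpins against sequences unique to HK2, such as its 3′ untranslated region, and blot for HK1 too. Under your assumption, those hairpins should give counts close to control. Rescue with resistant HK2 would not validate the current pair, since restoring any adequate hexokinase activity could restore growth.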